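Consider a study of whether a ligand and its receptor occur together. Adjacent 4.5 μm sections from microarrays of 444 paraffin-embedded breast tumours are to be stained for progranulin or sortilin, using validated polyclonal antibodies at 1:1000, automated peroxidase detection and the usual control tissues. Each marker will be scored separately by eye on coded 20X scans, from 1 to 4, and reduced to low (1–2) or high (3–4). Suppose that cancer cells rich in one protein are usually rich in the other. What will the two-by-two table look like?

Scoring by immunohistochemistry works best for proteins that remain in recognisable cells after fixation. It assumes that staining tracks cellular content and that a small core represents the tumour. Sortilin, a membrane receptor found largely in intracellular compartments, fits well. Progranulin deserves more thought because it is secreted and is also abundant in macrophages. However, cells retain it in the secretory pathway and lysosomes, where formalin fixes it, and readers can distinguish carcinoma from infiltrate at 20X. Staining cannot separate progranulin made locally from progranulin taken up, but the question concerns only its presence.

Adjacent sections do not contain exactly the same cells. That would matter if expression changed completely over a few micrometres, but 4.5 μm is less than a carcinoma cell's diameter, and each score summarises many cells in the same nests.

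Reader subjectivity will move some tumours across the boundary between 2 and 3. With coded scans scored separately, these errors should mostly weaken the association. Erasing it would require nearly uninformative scoring, which is unlikely with validated antibodies and a broad split. As a rough illustration, if each marker were high in half the tumours, true agreement were 80%, and each were independently misclassified 10% of the time, observed agreement would still be about 69%, against 50% by chance.

The table should therefore show more high/high and low/low tumours than independence predicts, with an odds ratio above one and a sizeable minority of discordant cases. Exact counts will depend on how often each marker is scored high.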